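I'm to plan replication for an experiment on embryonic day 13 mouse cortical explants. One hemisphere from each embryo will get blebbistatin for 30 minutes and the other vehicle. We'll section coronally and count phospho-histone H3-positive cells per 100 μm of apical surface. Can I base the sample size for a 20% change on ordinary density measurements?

A cytoskeletal drug and a per-length readout make me pause, because a reference that shifts with treatment distorts the comparison. That's how a resistant topoisomerase can look drug-sensitive: its half-maximal dose is judged against its own collapsed maximum.

For that to bite here, the surface must change length. Nocodazole can do it, thinning the wall and lengthening the surface 1.2–1.3-fold, which lowers density about 20%. Labs disagree on this, so with that drug I'd check the expansion and multiply density by it.

But ours is blebbistatin, which inhibits myosin II. In this tissue it prevents curling while leaving endfoot size essentially unchanged, so 100 μm samples the same number of progenitors in both groups. I'll use ordinary density, calculate sample size from the variation in paired differences, and treat each embryo as one replicate.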